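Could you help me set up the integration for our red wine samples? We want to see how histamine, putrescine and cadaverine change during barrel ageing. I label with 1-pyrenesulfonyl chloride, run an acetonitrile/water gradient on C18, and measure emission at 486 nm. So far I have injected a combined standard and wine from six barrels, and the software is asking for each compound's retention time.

Histamine carrying both pyrene labels can elute in three distant places, with identical mass and excimer emission, whereas your linear amines elute once each. A single retention window would therefore discard signal. Evidence for this is sparse, so check your own column by injecting histamine by itself at several levels. Mark every excimer peak that rises with dose and is absent from the reagent blank, including early ones resembling impurities. Separate the one just behind cadaverine to a resolution of at least 1.5, or cadaverine may read high. Then total histamine's areas for calibrants and wines alike.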